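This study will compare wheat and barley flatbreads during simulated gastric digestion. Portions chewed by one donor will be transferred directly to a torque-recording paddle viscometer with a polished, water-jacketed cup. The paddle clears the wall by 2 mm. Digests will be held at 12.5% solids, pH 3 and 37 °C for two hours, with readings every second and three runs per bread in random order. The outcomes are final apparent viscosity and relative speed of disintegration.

The polished wall offers a cohesive bolus nothing to break against. The paddle may therefore sweep it around whole, producing torque readings that poorly reflect the digest.

Only runs from a baffled cup will be analysed. We will retain the full-sized paddle and bond three vertical plastic ribs, 1 mm square in section, to the wall at 120° spacing, leaving about 1 mm of clearance. The arrangement is unvalidated on this viscometer, so a pilot must show free rotation, secure bonding in warm acid and no lump travelling on the paddle. Speed will start at 120 rpm and be fixed after that pilot.

The primary outcome will be the final baseline reading, excluding spikes, and will be treated as comparative because the ribs change the geometry.

The secondary outcome will be the time at which spikes cease in the unsmoothed record. These probably reflect fragments briefly catching, so they will support only a qualitative ranking of disintegration. Digests will be neutralised and wet-sieved on the day to check breakdown independently.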